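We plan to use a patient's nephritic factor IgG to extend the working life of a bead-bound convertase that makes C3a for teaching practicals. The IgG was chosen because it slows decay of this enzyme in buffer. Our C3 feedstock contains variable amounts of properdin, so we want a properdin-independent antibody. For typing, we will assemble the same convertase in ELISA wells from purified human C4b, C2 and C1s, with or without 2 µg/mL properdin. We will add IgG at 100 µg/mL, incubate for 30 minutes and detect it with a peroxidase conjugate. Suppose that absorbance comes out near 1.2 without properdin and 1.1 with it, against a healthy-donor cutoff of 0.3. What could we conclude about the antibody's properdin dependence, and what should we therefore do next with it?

Both readings are well above the cutoff, so it is tempting to call the antibody properdin-independent. We should first ask whether properdin had any way to change the result.

Our C4b, C2 and C1s make the classical convertase, C4b2a. Properdin stabilises the alternative convertase, C3bBb, through contacts centred on C3b, and our wells contain neither C3b nor factor B. The dependent and independent categories belong to C3 nephritic factors, whereas ours behaves as a C4 nephritic factor. We would expect similar readings even with completely inactive properdin, and without replicates we cannot make anything of 1.2 versus 1.1.

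Could contaminating properdin be supporting the signal in both wells? That is unlikely with purified components, and it would still lack its target. Could the IgG merely be binding C4b or C2? The ELISA cannot exclude that, but we already know that it slows decay of this enzyme in buffer, which is better evidence for our purpose.

The feedstock does change things, because cleaving C3 deposits C3b that could recruit properdin. However, an alternative convertase would also need factors B and D, and we have no indication that either is present. Nor would recruitment make our antibody start needing properdin. The remaining risk is that an antibody can hold a convertase together while hindering its access to C3, which a binding assay would miss.

So we can conclude that the IgG binds without added properdin, as expected for this enzyme, and we can be quite confident that properdin is not required. Let's drop the typing and take it forward onto the beads, where we expect a longer working life. Before preparing the class batch, we should run one C3a time course with our actual feedstock, comparing patient and healthy-donor IgG, to confirm that slower decay gives us more product.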